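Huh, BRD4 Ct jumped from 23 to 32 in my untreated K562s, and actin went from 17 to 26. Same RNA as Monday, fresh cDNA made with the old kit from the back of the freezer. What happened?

The reverse transcription almost certainly failed, most likely because the old kit has lost activity. Both genes moved by nine cycles, which is roughly 500-fold less template, while the gap between them stayed at six. That points to a general loss of cDNA, with no sign of a change in BRD4.

These are the causes I'd consider, in order:

1. The old enzyme or another kit component has deteriorated. Remake the cDNA with Monday's kit or a new one, using the same RNA input, typically 500 ng to 1 µg in 20 µl.
2. Something went wrong in the setup. Kits differ, so check whether this one needs primers or dNTPs added separately, and whether you used its own incubation temperature. Check the cDNA dilution too.
3. The RNA has degraded since Monday. This is less likely if it stayed frozen, but run 300 to 500 ng on a gel and look for sharp 28S and 18S bands. If it's smeared, extract again.
4. The qPCR itself was off, which is mainly worth considering if you also changed the master mix or program.

The quickest way to separate these is one small actin plate with Monday's cDNA, today's cDNA and new cDNA from a trusted kit, plus no-RT and no-template controls. If Monday's and the new cDNA both come up around 17, the RNA is fine and the old kit reaction was at fault. If only Monday's does, suspect the RNA. If Monday's is late as well, look at the qPCR reagents and settings.

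Don't use today's numbers, even though the normalised value looks unchanged, because at those Cts residual genomic DNA could account for some of the signal. Remake every sample you plan to compare in one batch with the same kit, and keep an aliquot of Monday's cDNA as a positive control for future plates.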